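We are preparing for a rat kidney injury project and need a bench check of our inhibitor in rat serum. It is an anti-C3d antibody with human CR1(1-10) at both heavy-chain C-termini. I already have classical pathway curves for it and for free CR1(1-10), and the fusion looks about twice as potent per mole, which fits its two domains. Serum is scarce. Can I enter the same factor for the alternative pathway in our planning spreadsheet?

**Best answer:** These curves arise from an inhibitor acting on convertases attached to a surface, and each pathway builds a different surface. The classical convertase forms on C4b, where two linked CR1 units behave roughly additively. The alternative convertase forms on clustered C3b, where one bound unit can probably hold its partner beside another site. In human serum, expect about twofold over monomer for the first but 6- to 12-fold for the second.

Your classical result therefore cannot fill the other cell. Copying it could understate potency severalfold. You can't simply copy the human range either, because it comes from one protein family, the mechanism is inferred, and rat complement may behave differently. Spend the serum as follows.

1. Run fusion and monomer together in an alternative-pathway assay, with the same serum dilution and any correction applied equally.
2. Allow for a fusion midpoint tenfold or more below the monomer's, and capture both plateaus.
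3. Calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein. Keep one R for each pathway. R/2 gives the gain per unit.
4. Test the same lot in human serum, where reasonable starting windows are 4-15 for alternative and 1-3 for classical. This helps distinguish a species effect from bad protein.
5. If the human alternative ratio is only 1-3, check for clipping. If both human ratios are low, check for inactivation or overestimated concentration. If either is too high, examine the reference, concentration and aggregation.
6. Build rat limits from independent runs of verified lots, taking mean log R plus or minus three standard deviations for each pathway.
7. Confirm by hemolysis, with parent antibody as a negative control. Add a single-CR1 fusion and an untargeted bivalent Fc fusion to distinguish valency from targeting.

Test binding to rat C3d separately, since even a large ratio won't establish it.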